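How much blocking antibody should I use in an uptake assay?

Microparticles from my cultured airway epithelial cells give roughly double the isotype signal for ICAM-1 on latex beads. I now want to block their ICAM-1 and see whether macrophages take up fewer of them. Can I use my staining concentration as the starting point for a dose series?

Before choosing doses, establish that you have detected ICAM-1. Antigen-free microparticles can also stain above isotype and particle-free blanks. Prepare particles identically from confirmed ICAM-1-negative cells, then stain equal amounts with your antibody at the same concentration. Proceed if your signal minus theirs consistently exceeds the variability between negative preparations. Otherwise, your target remains unconfirmed.

Check the antibody on blocked, unloaded beads too, because blocking may leave latex sticky. If background lingers, try staining and washing before coupling, keeping the negative particles either way.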